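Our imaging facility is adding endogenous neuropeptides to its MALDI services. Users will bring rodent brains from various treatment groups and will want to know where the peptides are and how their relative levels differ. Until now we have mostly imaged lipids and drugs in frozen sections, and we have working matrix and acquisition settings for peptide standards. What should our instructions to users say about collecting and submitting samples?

Most protocols call for rapid dissection and snap-freezing, but that leaves peptidases capable of working. They digest peptides before freezing and probably again during section preparation, weakening parent signals severalfold, inflating fragments and erasing some peptides from the map. Ask users to heat first, as follows.

1. Warm a conductive heat stabilizer to 95 °C before killing the animal.
2. Place the entire unfrozen brain in the holder and evacuate it.
3. Launch the structure-preserving program for fresh tissue within a minute of decapitation, matching that interval across groups.
4. Run the full cycle, then freeze and hold at −80 °C.

Warn them about mild flattening and small holes. These are acceptable at 150 µm, but much finer imaging needs a morphology test.

Benefits differ among peptides, so validate locally against snap-frozen tissue, looking for stronger parents and weaker fragments in each region. Users without a stabilizer can still map abundant peptides, provided they report fragment-to-parent intensity ratios and never treat an undetected peptide as absent.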